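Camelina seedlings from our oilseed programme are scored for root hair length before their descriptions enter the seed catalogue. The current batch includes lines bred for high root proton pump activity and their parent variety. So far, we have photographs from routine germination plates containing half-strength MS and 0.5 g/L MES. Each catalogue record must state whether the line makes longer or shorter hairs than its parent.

1. Grow every line and the parent on both routine plates and 10 mM MES plates (1.95 g/L anhydrous), at pH 5.7. Strong pumps can acidify routine agar enough to shorten hairs and invert rankings.
2. Record line minus parent length on each medium at equal age, and test the genotype-by-buffer interaction. A shortfall that stronger buffering removes or reverses points to acidification.
3. Check agar pH beside the roots, because 10 mM is borrowed from Arabidopsis. If pH still drops, try more MES, provided the parent grows normally.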